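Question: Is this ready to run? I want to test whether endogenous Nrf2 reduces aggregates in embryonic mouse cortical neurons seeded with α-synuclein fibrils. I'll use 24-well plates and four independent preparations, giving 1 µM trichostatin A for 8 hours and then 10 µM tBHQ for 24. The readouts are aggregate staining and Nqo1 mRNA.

Best answer: Look at whether your trigger can aggravate the thing you hope to cure. If it can, help and harm get added together, and a working pathway may appear useless. Your trigger, tBHQ, begins stressing and killing these neurons at about the dose you've picked, and oxidative stress favours aggregation. That may be why this pairing can induce Nrf2 targets while leaving α-synuclein where it was. Seeing Nqo1 go up, you could wrongly write off Nrf2.

So first compare activators for stress at matched activation. Run an 8-hour titration, reading the Nrf2 target Srxn1 in astrocytes and the stress gene Jun in pure neurons, then check survival at 24–48 hours. Expect 250 nM CDDO-TFEA to activate as strongly as 50 µM tBHQ, without Jun induction or death. If your cells agree, swap it in after trichostatin A, and expect aggregate staining to fall by about half.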